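**Study guide: borrowed timetables**

Added as chromosomes separate, the drug MG132 halts division in some human cells, but fly S2 cells finish regardless. They do arrest if dosed half an hour to an hour beforehand, probably because they absorb it slowly.

Enzymes that burst bacteria are scored by how they clear a cloudy suspension. A weakened variant may do little for an hour and then clear it quickly, so a run sized for the normal enzyme calls it dead.

In each, timing taken from a quick system hides what a slow one can do.

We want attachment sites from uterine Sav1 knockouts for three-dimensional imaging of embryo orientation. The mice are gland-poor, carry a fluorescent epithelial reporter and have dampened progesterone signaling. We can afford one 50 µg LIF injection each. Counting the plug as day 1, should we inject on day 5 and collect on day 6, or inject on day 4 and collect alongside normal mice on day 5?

| Part | Cells | Enzyme | Mouse |
|---|---|---|---|
| Slow step | Drug action | Lysis | Priming |
| Borrowed timing | Dosing at separation | Short run | Day 4 LIF |
| Adjustment | Dose earlier | Watch longer | Dose later |

The adjustments differ because here the tissue must be ready before treatment. Day 4 dosing would leave little to image.

Choose day 5, since this line becomes receptive about a day late. Inject at 09:00, locate sites with blue dye on day 6, and confirm attachment by COX2 staining. Decidualization may still be abnormal. Before imaging later stages, test longer priming through diapause: ovariectomize on day 4, give 2 mg progesterone daily from day 5, and trigger attachment on day 9 with 25 ng estradiol plus LIF.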